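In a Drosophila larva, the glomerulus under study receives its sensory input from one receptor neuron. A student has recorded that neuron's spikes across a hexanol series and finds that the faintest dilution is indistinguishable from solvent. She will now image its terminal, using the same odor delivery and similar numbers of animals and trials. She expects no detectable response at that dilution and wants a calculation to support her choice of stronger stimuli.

Across independent axons, evoked increments add and so do noise variances. With a rate increase Δr and standard deviation σ per axon, N axons give signal NΔr and noise σ√N. Hence d′ = Δr√N/σ, which explains how imaging dozens of converging terminals can reveal responses that electrodes miss.

This glomerulus has one input, so d′ reduces to Δr/σ before optical noise lowers it further. Her expectation is sound, and she should proceed with concentrations that clearly drive spikes. Any later treatment comparison still needs spike curves, since terminal calcium can change independently.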